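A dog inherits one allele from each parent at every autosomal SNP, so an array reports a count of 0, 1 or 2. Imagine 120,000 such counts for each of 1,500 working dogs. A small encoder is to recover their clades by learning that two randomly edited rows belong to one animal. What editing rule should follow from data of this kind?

Replacing one allele shifts a count by one. Hence 0 and 2 must become 1, while 1 becomes 0 or 2 equiprobably. Apply this flip at a rate redrawn uniformly per row, from near zero to 0.99.

Erasing counts seems more faithful to inheritance, yet alone it yields roughly fourfold higher held-out error, which extra erasure doesn't repair. That advantage doesn't follow from the algebra, so compare flips, erasure and both on withheld dogs. Make flips primary and erasure supplementary if flips lead beyond seed noise, and otherwise use the best rule.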